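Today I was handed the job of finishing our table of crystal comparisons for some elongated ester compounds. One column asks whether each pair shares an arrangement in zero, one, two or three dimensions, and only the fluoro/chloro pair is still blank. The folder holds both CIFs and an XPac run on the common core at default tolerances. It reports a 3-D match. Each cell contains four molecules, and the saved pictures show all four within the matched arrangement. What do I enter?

I would hesitate if the match left molecules out. XPac can report three-dimensional similarity from alternate molecules alone, because that subset still repeats in every direction, and readers might then assume more agreement than exists. Here, though, all four molecules in each cell belong to the construct, so there is no unmatched remainder.

I can therefore read the output at face value. I will enter "shared 3-D construct, all molecules included", copy over the dissimilarity index, and footnote the core atoms and tolerances. That answers what the column asks.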